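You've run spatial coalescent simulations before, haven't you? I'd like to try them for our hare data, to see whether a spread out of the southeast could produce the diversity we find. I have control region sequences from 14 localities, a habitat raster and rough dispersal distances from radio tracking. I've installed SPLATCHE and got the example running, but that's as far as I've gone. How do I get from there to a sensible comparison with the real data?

I haven't run them myself, but I'd simulate your sampling under competing histories and compare them by approximate Bayesian computation (ABC).

1. Define the rivals: a southeastern origin, one or two other plausible origins, and long-term occupation of the whole range. A southeastern fit means little if everything else fits too.
2. Convert your raster to an ASCII grid with a few habitat classes, each assigned a carrying capacity. Cells of 10 to 25 km are a reasonable regional start. Keep friction uniform initially, apart from real barriers.
3. Match your 14 localities, sample sizes and sequence length, checking that every locality falls on a habitable cell. Carrying capacity counts gene copies, so here it means effective females.
4. Set broad priors, perhaps 0.1 to 0.8 for growth, 0.01 to 0.3 for migration and 50 to 2,000 for capacity, with onset and mutation rate also varying. Use female natal dispersal relative to cell size to guide migration, since adult tracking tends to underestimate gene flow. Convert times and rates to generations.
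5. Choose a few statistics: haplotype and nucleotide diversity, Fu's Fs, PhiST, isolation by distance and the slope of diversity against distance from the southeast. Calculate them identically for real and simulated data, using arlsumstat and a short script.
6. Pilot about 1,000 runs per scenario. Check that all localities get colonised and that your data fall within the simulated cloud on a PCA. If they don't, revisit the priors and mutation model, as the control region has strong rate variation among sites. If two nonzero peaks recur in your pooled and per-locality mismatch distributions, consider adding secondary contact and two successive expansions as rivals, since a single spread usually leaves just one. SPLATCHE may need modifying for two expansions.
7. Scale up to 50,000 or more per scenario, driven by ABCtoolbox, and retain the closest 1%. If runtime is prohibitive, abcrf in R can manage with around 10,000.
8. Treat some simulations as real data to see how often you recover the right scenario.

One maternal locus may not separate neighbouring origins. If so, report which histories remain compatible, and consider adding nuclear markers. Before starting, check for introgressed haplotypes from other hare species, which are common and would inflate diversity.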